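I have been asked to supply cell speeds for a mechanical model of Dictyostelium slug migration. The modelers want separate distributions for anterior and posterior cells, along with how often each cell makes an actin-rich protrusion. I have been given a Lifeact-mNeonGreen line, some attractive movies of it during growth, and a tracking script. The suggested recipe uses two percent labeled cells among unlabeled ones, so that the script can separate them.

Those distributions depend on which cells I can see. This fusion ends in mNeonGreen, whose free C-terminus is associated with losing most of the signal by the slug stage. I might track a few unrepresentative bright cells and miss faint protrusions. Worse, at two percent labeling, a failing reporter would look much like the sparse field I expect.

I will build mNeonGreen, linker, Lifeact, stop, since Lifeact accepts a tag in front and keeps its signal better that way. If the fluorophore had to be last, I would choose Achilles. Using coaA should even out expression, but would not save the old fusion.

Not every lab sees this fading, so I will first examine undiluted slugs carrying each orientation, alongside Lifeact-Achilles, which is itself an untested pairing. With the vector, promoter and settings matched, I will measure both ends of about ten slugs each, subtract background, and divide median slug brightness by median brightness during growth.

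Once a line holds its signal, lacks aggregates and agrees with phalloidin staining, I can dilute it and start tracking.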